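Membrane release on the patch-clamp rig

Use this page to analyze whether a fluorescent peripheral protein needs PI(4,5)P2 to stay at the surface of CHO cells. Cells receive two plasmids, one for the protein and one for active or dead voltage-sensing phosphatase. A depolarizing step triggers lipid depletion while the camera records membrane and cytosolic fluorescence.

Normalizing to baseline and comparing against dead enzyme can hide prior displacement when both groups express a Lyn11-FRB anchor. These cells contain no such anchor, so proceed normally.

1. Calculate 100 × M/(M + C) from mean membrane and cytosolic fluorescence to track redistribution.
2. Scale each cell to its prepulse value so responses are comparable.
3. Compare active with dead enzyme to control for depolarization.
4. Confirm reporter release in separate cells to establish depletion.

Loss specific to active enzyme supports a PI(4,5)P2 requirement for retention during the pulse.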